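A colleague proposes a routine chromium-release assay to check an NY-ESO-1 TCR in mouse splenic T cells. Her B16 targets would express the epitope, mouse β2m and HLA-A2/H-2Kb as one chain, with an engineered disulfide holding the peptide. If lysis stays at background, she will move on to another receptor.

On B16, NY-ESO-1 hybrid trimers with mouse β2m and a disulfide trap, or Y84A instead, produce no response from T cells that readily lyse peptide-pulsed targets. Her plan could thus discard a good receptor.

She should rebuild with the human β2m leader, human β2m, native Y84 and H74L, adopting all four because their individual roles are uncertain. Any negative needs comparing with peptide-pulsed B16 expressing the untethered hybrid, with both targets pretreated with IFN-γ. Specific lysis of only pulsed cells implicates the construct. I would approve the assay with those two revisions.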